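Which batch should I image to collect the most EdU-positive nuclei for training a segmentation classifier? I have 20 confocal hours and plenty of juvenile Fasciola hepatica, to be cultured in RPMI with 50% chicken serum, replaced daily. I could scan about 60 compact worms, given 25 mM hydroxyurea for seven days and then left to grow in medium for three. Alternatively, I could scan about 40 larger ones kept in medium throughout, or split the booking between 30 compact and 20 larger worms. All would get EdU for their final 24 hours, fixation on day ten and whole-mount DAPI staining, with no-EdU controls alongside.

Sixty worms against forty means 20 minutes per compact worm and 30 per larger one. The treated animals win only if each carries more than two thirds as many labeled nuclei as an untreated animal. Since total yield is linear in scanning time, a fixed split cannot beat the better batch.

The attraction of hydroxyurea is that cells accumulate at a replication block and resume together on release. That logic comes from cultured cells held for roughly one cycle and labeled soon afterwards. Here the block lasts seven days, and labeling covers the period from 48 to 72 hours after washout. Synchrony may have faded by then, and a 24-hour label already catches many cycling cells without it. Prolonged arrest can also kill cells, while untreated worms in chicken serum have the whole period to expand their proliferating population. Compactness could simply mean fewer stem cells.

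Yet I cannot treat this as permanent ablation either. Hydroxyurea inhibition is reversible, these worms get two drug-free days before EdU arrives, and surviving flatworm stem cells can proliferate vigorously to replenish their pool. A small recovering worm could contain a high density of labeled nuclei, and it need not even match an untreated one to win. Body size does not settle that, and neither does the dose alone.

The other concerns do little to separate the batches. Both receive the same label, fixation and counterstain, and the no-EdU controls address autofluorescence. Crowded nuclei could be harder to outline, but that will be apparent in the stacks. Worms are plentiful and can be cultured in parallel, so confocal time is the only scarce resource, and comparison images can also serve as training data.

I would prepare both batches and begin with three randomly chosen worms from each, using two and a half hours. If the compact worms clearly yield more separable EdU-positive nuclei per scanning minute, they get all the remaining time. If they yield fewer, or the result is close, I would spend it on the untreated worms.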